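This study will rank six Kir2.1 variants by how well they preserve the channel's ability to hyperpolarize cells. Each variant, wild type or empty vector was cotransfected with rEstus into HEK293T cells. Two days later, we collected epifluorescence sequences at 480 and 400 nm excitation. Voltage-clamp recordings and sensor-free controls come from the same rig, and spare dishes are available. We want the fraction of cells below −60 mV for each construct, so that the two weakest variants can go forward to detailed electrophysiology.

The ranking depends on which pixels supply each voltage. Whole-cell outlines include sensor in organelles that may shine at 400 nm while remaining dark at 480 nm. That voltage-insensitive light enlarges the denominator and can shift a cell positive by 10 mV or more, carrying it across our cutoff. A working variant could thus look defective merely because its cells hold more sensor inside. Sensor-free controls lack this pool, and a shared calibration cannot correct differences in its size.

**Selection.** Exclude the opening second of each sequence to allow for photoswitching. Using the 480 nm image, draw a strip that covers only the bright cell edge. View the strip at 400 nm and erase portions that meet internal puncta or lack clear surface labeling.

**Measurement.** Apply that single mask to both channels and compute R = (mean F480 − background480)/(mean F400 − background400). Estimate background400 especially carefully, since autofluorescence competes with a dim signal.

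**Conversion.** Process the clamp recordings by the same rule, with matching optics and buffered extracellular pH. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)], then obtain V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Do not quote exact voltages near a plateau, and verify that −60 mV lies on the responsive part of the curve.

**Validation.** Require close agreement among single-cell calibration curves. Edge selection rests on qualitative observations, so try several strip widths for every construct and tighten the strip wherever added interior reduces R. Treat spare dishes with 1 µM gramicidin, expecting values around 0 mV, and examine very positive cells for puncta.

**Decision.** Once these checks pass, calculate the fraction below −60 mV per dish, compare it with wild type and empty vector, and advance the two lowest variants.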